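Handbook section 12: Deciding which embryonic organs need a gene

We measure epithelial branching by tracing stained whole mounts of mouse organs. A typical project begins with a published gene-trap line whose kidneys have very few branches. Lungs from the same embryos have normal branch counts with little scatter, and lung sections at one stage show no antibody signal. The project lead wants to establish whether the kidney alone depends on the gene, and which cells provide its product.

Base this decision on a verified germline deletion. A trap usually retains the coding exons, so splicing around it may supply enough protein for the lung while the kidney fails. Low scatter cannot exclude this.

1. Cross males carrying a floxed allele that disrupts the coding sequence early to Sox2-Cre females. This produces a heritable loss of coding sequence.
2. Identify deletion carriers and backcross for about five generations. Removing Cre and standardizing the background keeps both from confounding branch counts.
3. Intercross heterozygotes. A quarter of embryos should be null and a quarter wild type, so 40 give about a 90% chance of at least six of each if viability is normal.
4. Confirm protein loss on a western blot with a validated antibody or epitope tag, because genotyping only verifies the DNA.
5. Score heterozygotes separately, since losing one copy may affect branching.
6. Compare trap and deletion in both organs, for every readout, at matched stage and background. Assay correctly spliced transcript and full-length protein to look for leakage. A trap that matches the deletion can stay in use.
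7. Recheck lung expression across development with a tagged allele or single-cell sequencing, and image whole cells. One section can miss protein that is transient or confined to one cell surface.
8. For conditional work, pair the floxed allele with the deletion, using deletion heterozygotes as the baseline. A trap might add effects of its own, although evidence for that is weak.
9. Delete in epithelium and mesenchyme separately and together, and compare each with the null. The null cannot reveal the source, and neighbors may compensate by raising expression.

Evidence that a trap can spare a whole cell type is narrow and indirect, so let step 6 decide for your gene. Meanwhile, record that no lung defect was detected with this allele.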